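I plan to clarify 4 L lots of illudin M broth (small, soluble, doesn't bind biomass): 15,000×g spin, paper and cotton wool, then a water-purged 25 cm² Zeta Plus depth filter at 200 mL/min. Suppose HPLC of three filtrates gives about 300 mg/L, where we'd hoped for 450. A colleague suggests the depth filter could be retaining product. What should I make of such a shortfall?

Let's start with the mass we would have to lose. A gap of 150 mg/L across 4 L is 600 mg per lot, so we need a step that can take that much.

The spin removes biomass and some trapped liquid. Since illudin M is dissolved and doesn't bind biomass, we lose volume without changing concentration. Paper and cotton wool likewise soak up broth, but their cellulose has little affinity for a small, neutral, soluble molecule.

Next we reach the depth filter. Its pores are far too large to sieve the product, but standard Zeta Plus media contain cellulose, mineral filter aid and a positively charged resin, so some adsorption is possible. A 25 cm² pad weighs roughly a few grams, and holding 600 mg would mean a loading of very roughly 10 to 20% of its own weight. That is activated-carbon territory, and implausible for an ordinary pad with an uncharged solute. We should just confirm that the grade is carbon-free. Tubing and housing offer even less capacity, and the run lasts only 20 minutes.

The purge water could dilute the product, but going from 450 to 300 mg/L would take 2 L of it. We expect roughly tens of millilitres, or about 1% of the lot. It would matter only if we sampled the first runnings instead of the mixed pool.

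So we should read the shortfall as broth that most likely contained about 300 mg/L before clarification. The 450 was a hope, with no measurement showing it was ever there. We can confirm this by running centrifuged supernatant beside the pooled filtrate against the same HPLC standard, expecting agreement within a few percent. Then we keep the filtration as it is and look at the culture conditions and harvest time.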